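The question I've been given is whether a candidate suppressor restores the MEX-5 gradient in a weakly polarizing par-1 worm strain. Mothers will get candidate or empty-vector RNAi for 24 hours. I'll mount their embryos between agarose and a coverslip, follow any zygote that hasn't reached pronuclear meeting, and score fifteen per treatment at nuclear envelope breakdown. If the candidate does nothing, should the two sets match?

Both sets have a sensitized background, and individuals will enter the apparatus at different points in the very process that is sensitized. When a system barely manages a task, a mild disturbance during that task may alter the outcome, perhaps because nothing is left to compensate. Time of entry then becomes an unrecorded treatment.

Some of my zygotes would be compressed while establishing polarity and others afterward. Going by limited experience with one par-1 allele, the early ones may be erratic, in no direction that I can predict. With only fifteen per set, an uneven share of them could imitate suppression, or their scatter could bury a real rescue. I can't count on a match.

I'll let the mothers carry the embryos through polarization, and admit only zygotes whose maternal pronucleus has begun migrating before the coverslip goes on. "Not yet met" is too loose, since it has no lower age limit. I'll decide straight after mounting, in transmitted light, and discard young or ambiguous embryos from both treatments without waiting for them to catch up. Before calling anything a suppressor, I'll plot ratios against mounting stage, where the earliest accepted embryos should resemble the later ones.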